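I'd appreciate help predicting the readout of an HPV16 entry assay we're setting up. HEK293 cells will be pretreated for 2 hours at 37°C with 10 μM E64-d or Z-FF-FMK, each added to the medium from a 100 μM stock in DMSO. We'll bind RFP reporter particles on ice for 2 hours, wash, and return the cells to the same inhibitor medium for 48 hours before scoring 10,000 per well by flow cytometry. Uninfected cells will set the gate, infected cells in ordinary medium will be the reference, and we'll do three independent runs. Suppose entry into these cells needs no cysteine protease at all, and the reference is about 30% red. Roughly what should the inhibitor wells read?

If entry needs no cysteine protease, my first expectation is about 30% red in every well. That assumes the additions leave the cells healthy, so I should check what actually goes into the medium.

Could two days with these inhibitors be toxic? It is possible, particularly with a fluoromethyl ketone, but 10 μM is an ordinary working concentration, and I would expect modest effects at most from the compounds themselves. However, the usual protocol relies on concentrated stocks that leave only about 0.1–0.5% solvent. Making 10 μM from a 100 μM stock is a tenfold dilution, so these wells will contain 10% DMSO. That is the concentration used for freezing cells, and here it is applied at 37°C for about 50 hours. HEK293 cells should stop dividing, round up, detach and largely die, with losses possibly starting during the washes.

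Could the survivors still report entry faithfully? Reporter assays were developed on healthy, proliferating cultures, and this one depends on that twice over. HPV16 needs mitosis to deliver its DNA to the nucleus, and the cell must then make enough RFP to cross the gate. Cells in 10% DMSO will do little of either. The reference wells contain no DMSO, so the comparison would assign all of this damage to the inhibitors.

I therefore expect both inhibitors to read far below 30%, probably zero to a few percent true positives, and you may struggle to collect 10,000 intact cells. Autofluorescent dying cells could add some false red events. The result would look like a protease requirement even though none exists. I would make 10 mM stocks and dilute them 1:1,000, use 0.1% DMSO in the reference wells, and include a viability dye. With those changes, the inhibitor wells should read close to 30%.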